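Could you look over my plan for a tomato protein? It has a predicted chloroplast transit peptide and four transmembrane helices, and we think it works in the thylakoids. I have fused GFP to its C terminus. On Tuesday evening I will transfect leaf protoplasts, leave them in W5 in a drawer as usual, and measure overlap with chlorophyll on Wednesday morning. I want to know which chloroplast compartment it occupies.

Incubate half the cells under growth lights for 12 hours and half in darkness, both at 22 °C. Use plants on a reversed light cycle so that incubation falls during their day. In your drawer, import will continue, but thylakoid delivery can stall, making a thylakoid protein look stromal. Chlorophyll correlation can then be near zero instead of around 0.7. If light moves your fusion onto chlorophyll while a soluble stromal marker stays distinct, assign the compartment from illuminated cells. Evidence comes from one Arabidopsis protein, so let your paired plates decide for tomato.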